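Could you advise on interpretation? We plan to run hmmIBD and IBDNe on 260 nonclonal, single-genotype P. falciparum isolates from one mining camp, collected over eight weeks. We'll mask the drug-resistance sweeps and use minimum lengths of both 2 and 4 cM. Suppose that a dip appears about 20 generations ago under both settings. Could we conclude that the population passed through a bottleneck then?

Many reviewers would ask about drug selection inflating IBD, but your masking addresses that. What concerns me is that both analyses use the same closely connected sample. Such samples often contain brothers and sisters, whose resemblance can bend an inferred history at dates long before their parents lived. Agreement between two settings says little if both admit the observations responsible.

In one camp over eight weeks, you may well collect parasites descended from the same mating in a mosquito. Segments from 20 generations ago average 2.5 cM, so a dip surviving a 4 cM cutoff seems to have passed a good test. But siblings share long segments, which enter both runs. You could get the same false bottleneck twice, with poorer older estimates the second time.

So no, that result wouldn't establish one. Even with accurate calls, segments less than 1.5 generations old can contribute to that dip, and deleting them greatly reduces it in simulations. Not every lab finds the same, so test it for your design. Simulate a smooth history with your sample size, recombination rate and SNP density, use the genealogies to identify those segments, and compare true and called results before and after removal.

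You can't age the camp's segments, but you can divide each pair's total IBD by map length. Rerun at 2 cM with several pruning thresholds down to about 0.25. This proxy is unvalidated and can inflate recent sizes, so calibrate it in the simulations. A real bottleneck remains possible, but don't date one without independent evidence.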